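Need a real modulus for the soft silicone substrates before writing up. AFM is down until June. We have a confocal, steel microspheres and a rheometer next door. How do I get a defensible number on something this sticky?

Use the rheometer, where stickiness helps by preventing slip.

- Cure the silicone between 20 or 25 mm parallel plates at a 0.5 to 1 mm gap, following your usual schedule and holding normal force near zero.
- At 37°C, find the linear strain range, then sweep 0.01 to 10 Hz at about 1% strain.
- Report E = 3G′ at a stated low frequency, assuming incompressibility, along with G″ and the spread across three independent mixes.

Cross-check your actual substrates by imaging steel sphere indentations on the confocal, using fluorescent surface beads. Adhesion pulls spheres in, so a plain Hertz fit underestimates the modulus. Measure contact radius and depth for several sphere sizes and fit a JKR model, correcting for thickness on thin layers. If small spheres disagree, suspect surface tension and trust the rheometer.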